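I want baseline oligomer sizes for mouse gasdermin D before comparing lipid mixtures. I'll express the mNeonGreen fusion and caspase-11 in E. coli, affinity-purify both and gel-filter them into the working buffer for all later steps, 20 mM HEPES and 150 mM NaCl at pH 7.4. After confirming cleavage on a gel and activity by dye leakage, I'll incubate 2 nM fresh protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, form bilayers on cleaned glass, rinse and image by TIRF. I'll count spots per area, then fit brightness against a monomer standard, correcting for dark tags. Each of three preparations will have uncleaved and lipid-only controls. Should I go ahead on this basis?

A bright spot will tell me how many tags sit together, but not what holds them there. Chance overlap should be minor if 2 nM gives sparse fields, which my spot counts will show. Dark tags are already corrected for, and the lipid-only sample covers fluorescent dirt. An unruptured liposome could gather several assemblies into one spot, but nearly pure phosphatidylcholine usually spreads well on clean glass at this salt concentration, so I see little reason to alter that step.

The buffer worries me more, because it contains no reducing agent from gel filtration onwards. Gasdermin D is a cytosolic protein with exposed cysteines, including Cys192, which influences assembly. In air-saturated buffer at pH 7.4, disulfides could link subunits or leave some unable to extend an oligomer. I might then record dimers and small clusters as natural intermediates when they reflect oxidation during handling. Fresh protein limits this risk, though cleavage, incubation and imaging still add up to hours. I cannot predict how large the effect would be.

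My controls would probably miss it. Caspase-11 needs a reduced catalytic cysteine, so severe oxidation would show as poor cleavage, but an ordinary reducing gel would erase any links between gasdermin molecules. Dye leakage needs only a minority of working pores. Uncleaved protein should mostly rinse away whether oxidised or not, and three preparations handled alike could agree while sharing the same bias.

That gap can be covered without altering the sample, by running an aliquot blocked with N-ethylmaleimide in a non-reducing lane of my cleavage gel. Before going further and adding a protective reagent, I should ask whether it could itself change what I am counting. If cysteine chemistry influences assembly, it might, although I couldn't predict the direction. It had to be tested, and the few measurements available suggest that millimolar reductant can remove many of the membrane-bound spots at 2 nM. Not every laboratory finds the same, so any later use would need a side-by-side check with untreated protein.

My plan already avoids that uncertainty, because gel filtration puts both gasdermin D and caspase-11 into HEPES and salt alone. Using the protein fresh limits oxidation, and I confirm cleavage and leakage before imaging. I'll go ahead as written with that one extra lane, and report spot density and oligomer size separately for the three preparations.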